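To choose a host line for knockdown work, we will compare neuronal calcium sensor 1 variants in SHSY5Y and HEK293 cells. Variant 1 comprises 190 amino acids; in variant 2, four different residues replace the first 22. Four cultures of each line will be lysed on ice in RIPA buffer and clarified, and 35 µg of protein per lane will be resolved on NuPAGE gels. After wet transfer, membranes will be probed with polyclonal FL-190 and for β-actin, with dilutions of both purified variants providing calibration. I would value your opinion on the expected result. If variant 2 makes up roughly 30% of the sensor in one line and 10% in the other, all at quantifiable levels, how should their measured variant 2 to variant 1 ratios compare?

Let's start with sizes. Variant 2 has 190 − 22 + 4 = 172 residues, so we are separating roughly 20 kDa from 22 kDa. That 10% difference is resolvable on a suitable NuPAGE gel, such as 12% Bis-Tris, and our purified proteins show where to look.

Could we lose variant 2 during extraction? It lacks the N-terminal myristoylation site that helps anchor variant 1 to membranes, so it should, if anything, be easier to extract. RIPA supplies around 10 mg/mL of nonionic detergent, plus deoxycholate, against perhaps 1–3 mg/mL of protein and less lipid, so detergent should not run out. Even losing half of variant 2 in both lines would leave their fold difference intact. To erase that difference, we would need about fourfold poorer relative recovery in just one line, and nothing here suggests that.

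Next we consider detection. The variants share 168 residues, so a polyclonal against the full protein should recognise both. Variant 2 may lose some epitopes or transfer slightly differently, but its own calibration curve corrects for that. If the sensor is roughly 0.01–0.1% of protein, we load 3.5–35 ng per lane, far below the membrane's binding capacity. A 10% share is roughly 0.35–3.5 ng, and the two bands differ by at most ninefold, which fits within an unsaturated digital exposure. Actin may saturate at this loading, but it cancels from a ratio taken within one lane.

So we expect variant 2 to variant 1 ratios of about 30/70 = 0.43 in one line and 10/90 = 0.11 in the other. The first should be about 3.9 times the second, provided we read each band against its own standard curve.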